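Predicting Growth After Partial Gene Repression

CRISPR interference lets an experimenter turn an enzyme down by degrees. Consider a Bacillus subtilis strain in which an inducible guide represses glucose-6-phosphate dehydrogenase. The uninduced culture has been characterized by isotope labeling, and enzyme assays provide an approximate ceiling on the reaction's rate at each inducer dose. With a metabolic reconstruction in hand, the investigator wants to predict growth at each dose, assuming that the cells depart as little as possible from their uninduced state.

The decisive choice is how to measure that departure. Summing absolute or squared flux differences gives each reaction an accidental weight. An equation written with coefficients one tenth as large carries ten times the numerical flux, so the solver avoids changing it and diverts material elsewhere. The predicted dose response then partly reflects notation.

Metabolite turnover has no such weighting, because a coefficient multiplied by its flux is the same at any scale. Minimization of Metabolites Balance uses this property.

First, express every reversible reaction as two nonnegative fluxes, in both the stoichiometric matrix S and the uninduced reference w. For each intracellular metabolite, including cofactors such as NADPH, write total production as

tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.

Next, impose Sv = 0, the usual bounds, and the enzyme's ceiling at the chosen dose. Introduce nonnegative deviations pₘ and nₘ, and solve

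minimize Σₘ(pₘ + nₘ), with tₘ(v) − pₘ + nₘ = tₘ(w).

Several flux patterns may share the best turnovers. To choose among them, hold the distance at its minimum and minimize Σ|vᵢ − wᵢ|/|wᵢ|, leaving out zero-reference reactions. This second sum ignores newly used routes and serves only to settle ties. The biomass flux gives predicted growth.

Four checks complete the calculation. Rescale several equations, divide their bounds and reference fluxes by the same factors, and confirm that growth and distance are preserved. Search for simultaneous forward and backward flux, which inflates production, and exclude it with binary direction variables where necessary. Find the lowest and highest growth allowed at the optimal distance. Finally, repeat with other references compatible with the labeling data.

Independence from scaling is mathematically guaranteed, but support for biological accuracy is limited and comes from yeast deletions. Measure growth at a few doses before relying on the rest of the curve.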